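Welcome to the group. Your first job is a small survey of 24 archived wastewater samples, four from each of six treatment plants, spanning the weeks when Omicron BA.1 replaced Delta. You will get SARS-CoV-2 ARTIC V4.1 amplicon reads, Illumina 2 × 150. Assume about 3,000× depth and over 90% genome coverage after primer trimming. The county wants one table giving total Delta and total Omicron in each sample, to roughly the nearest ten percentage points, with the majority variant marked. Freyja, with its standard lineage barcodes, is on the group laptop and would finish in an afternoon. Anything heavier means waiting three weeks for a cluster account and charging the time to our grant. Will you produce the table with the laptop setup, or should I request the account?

I need to know whether anything about these samples could push a standard Freyja estimate off by enough to matter at ten percentage points. Deconvolution struggles most with closely related lineages, but Delta and BA.1 differ at dozens of sites across the genome. Any confusion among their sublineages should largely disappear when I sum them into two totals, and both are long established in the standard barcodes.

Amplicon dropout is my next concern, since Omicron mutations under primers could favour Delta. However, V4.1 was designed to restore the affected Omicron amplicons, and with over 90% coverage I should retain plenty of informative sites even if a few spike amplicons are weak. At about 3,000× depth, read sampling error is far below the precision requested.

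Archived wastewater can contain few intact templates, so deep reads could still represent a small number of molecules. The broad coverage argues against severe degradation, though, and a heavier program could not recover molecules that never entered the PCR. Would I gain from linking mutations along reads? That might help in a search for recombinants or rare new lineages, but the county has asked for neither, and short reads offer limited linkage anyway.

That leaves the majority call. A sample collected at the crossover could be close to an even split, and no software would make a small lead there meaningful. That is a matter of how I label the result. Nor is computing power a constraint, because 24 samples of a 30 kb genome are comfortably a laptop job.

I'm confident that three weeks and a grant charge would not materially improve this table, so please don't request the account. I'll produce it with Freyja on the laptop, marking the majority in each sample and labelling any that round to 50:50 as too close to call.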